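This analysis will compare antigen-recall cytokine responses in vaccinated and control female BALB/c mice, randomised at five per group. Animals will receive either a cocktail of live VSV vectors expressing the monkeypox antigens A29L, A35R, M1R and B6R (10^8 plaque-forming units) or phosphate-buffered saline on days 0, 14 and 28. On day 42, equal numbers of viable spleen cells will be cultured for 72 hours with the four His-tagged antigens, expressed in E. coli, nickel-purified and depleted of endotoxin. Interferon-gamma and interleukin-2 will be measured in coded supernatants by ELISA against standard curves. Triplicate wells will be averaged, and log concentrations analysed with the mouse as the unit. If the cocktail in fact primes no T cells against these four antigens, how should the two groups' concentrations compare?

Antigen-recall assays were built around spleen cells from animals rested after immunisation with defined proteins. They rely on the cells having returned to baseline, and on the intended antigen being the only relevant material shared by the immunisation and the culture. Both properties need considering for a live vector.

VSV strongly activates innate immunity and primes T cells against its own proteins. To separate the groups, that activation would have to sustain cytokine release two weeks after the third dose. However, VSV is cleared quickly in immunocompetent mice, especially once earlier doses have induced antivector immunity, and the innate response subsides within days. VSV-specific memory cells will remain, but the recall proteins supply no VSV antigen. A slight rise in background is possible, whereas a substantial recall-like response, particularly in interleukin-2, is unlikely.

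Shared impurities are the other concern. Nickel-purified proteins retain some E. coli proteins, which would matter if the mice had been immunised with similar preparations. Here they receive virus grown in animal cells, so vaccination should not prime against those bacterial contaminants. Any residual innate stimulus after endotoxin depletion reaches both groups alike. Bovine serum proteins could provide an overlap, but only if appreciable amounts were injected with the virus and the recall medium also contained them. Nothing given indicates such carryover, and medium-only wells would reveal it.

If no T cells are primed against the four antigens, the vaccinated and control groups should therefore have similar, low concentrations of both interferon-gamma and interleukin-2, near assay background. The ratio of geometric means should be roughly one, apart from ordinary variation between mice. A clear increase in the vaccinated group on antigen stimulation would be evidence of priming.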